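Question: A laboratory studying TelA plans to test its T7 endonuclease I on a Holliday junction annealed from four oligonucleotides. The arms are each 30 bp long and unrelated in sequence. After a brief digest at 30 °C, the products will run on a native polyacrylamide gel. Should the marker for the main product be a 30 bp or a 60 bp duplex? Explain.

Model answer: Product size depends on how many strands are cut. Two opposing cuts leave arms in pairs, while four release them singly. Single arms predominate when this nuclease digests junctions made by hyperactive TelA at inverted repeats, possibly because of their symmetry. Changing only the centre of such a repeat doesn't reliably prevent this.

That exception concerns junctions whose arms repeat one another. Here the four sequences are unrelated, making this an ordinary asymmetric junction, for which the two-strand model holds. Cuts on opposite sides of the branch give nicked duplexes containing two 30 bp arms each. The laboratory should use the 60 bp marker.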